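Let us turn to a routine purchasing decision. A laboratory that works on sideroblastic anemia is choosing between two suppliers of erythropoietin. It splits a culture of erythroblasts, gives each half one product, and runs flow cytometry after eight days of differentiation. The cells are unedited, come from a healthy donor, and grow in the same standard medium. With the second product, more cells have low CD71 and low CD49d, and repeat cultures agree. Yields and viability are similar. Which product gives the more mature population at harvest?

Before answering, recall when these markers can mislead. If erythroblasts cannot make enough heme and accumulate iron, CD71 and CD49d can fall together even though the cells look younger under the microscope. Their agreement then settles little, because a single disturbance may have moved both. In that situation you would take the direction from stained cytospins and check it by bypassing the metabolic defect.

Now look at what is in these flasks. The laboratory studies an anemia, but these are healthy cells in ordinary medium. Nothing has blocked their heme synthesis or loaded them with iron. This is normal terminal differentiation, the very setting in which the markers were calibrated.

So we proceed as usual. Gate live, single, glycophorin A-positive cells, apply identical CD71 and CD49d gates to both arms, and compare the late fractions across independent cultures. The second product gives the more mature population on day 8, and no rescue experiment is needed to say so. To learn how quickly the cells got there, you would sample additional days.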